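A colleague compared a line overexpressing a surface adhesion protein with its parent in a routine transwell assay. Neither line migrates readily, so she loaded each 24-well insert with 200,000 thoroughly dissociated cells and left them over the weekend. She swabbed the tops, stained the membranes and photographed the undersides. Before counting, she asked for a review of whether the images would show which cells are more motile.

These images cannot settle that. Dissociated cells can reattach to one another on a packed membrane, so the more adhesive line may stay above and look slower even if it is faster. She should repeat with 20,000 cells per insert and stop as soon as migration is countable, confirming before swabbing that both lines are still largely single. Low counts call for whole-membrane counting and more inserts. Crowding does not always mislead, so she should include 200,000-cell inserts for the same duration. If the comparison shifts, the sparse result better reflects individual movement.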